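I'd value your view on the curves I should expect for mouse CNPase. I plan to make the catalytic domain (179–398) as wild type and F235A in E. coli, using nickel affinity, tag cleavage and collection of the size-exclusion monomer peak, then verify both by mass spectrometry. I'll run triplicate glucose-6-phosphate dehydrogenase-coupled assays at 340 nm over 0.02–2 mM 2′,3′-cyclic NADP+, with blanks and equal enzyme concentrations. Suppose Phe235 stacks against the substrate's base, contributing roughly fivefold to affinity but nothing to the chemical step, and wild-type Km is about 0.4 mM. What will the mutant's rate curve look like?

This assay suits soluble CNPase that opens the cyclic phosphate to give ordinary NADP+, which the dehydrogenase then reduces. Your catalytic domain does that, and the substrate has an adenine for Phe235 to stack against. The mutation should not change the product, so coupling will work equally well for both proteins, provided the dehydrogenase is in excess.

Removing an aromatic residue could leave some protein misfolded, lowering the apparent Vmax. A large inactive fraction is unlikely, though, for a substrate-contacting substitution in protein collected as a soluble monomer. The fivefold affinity loss also carries over to Km only if Km roughly reflects binding, which is a reasonable working assumption here.

Expect a hyperbola shifted to the right, with Km near 2 mM, unchanged Vmax and about fivefold lower kcat/Km. At 0.02 mM, the mutant should run at about 1% of Vmax against 5% for wild type. At 0.4 mM the figures are 17% and 50%, and at 2 mM they are 50% and 83%. The mutant curve will therefore look nearly linear at first and still be climbing at your highest concentration. Don't read that lower endpoint as reduced kcat, and extend to roughly 10 mM if you want to establish the shared plateau.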